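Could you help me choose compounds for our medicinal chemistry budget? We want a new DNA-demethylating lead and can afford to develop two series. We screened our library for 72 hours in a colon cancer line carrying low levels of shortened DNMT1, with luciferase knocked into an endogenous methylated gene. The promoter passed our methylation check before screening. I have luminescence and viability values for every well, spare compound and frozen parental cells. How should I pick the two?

Most people would sort by fold induction and fund the two brightest nontoxic series. Here that could commit your chemists to optimizing an HDAC inhibitor. With scarce, truncated DNMT1, blocking class I HDACs, EZH2 or EED can give about tenfold induction or more while the promoter stays methylated. Your methylation check therefore did not establish that silencing was intact. Choose on measured methylation loss, using this plan.

1. Look up which interaction regions the allele lacks, and blot for protein abundance. DNMT1 helps recruit histone-modifying repressors, and yours may do that poorly.

2. Write separate expectations for light and methylation. DNMT1 inhibition should raise the first strongly and lower the second. EZH2 inhibition should give a smaller but clear rise with no methylation change.

3. Thaw the parental cells and titrate decitabine, tazemetostat and mocetinostat individually in both lines for 72 hours. Center the last two on 1 µM and 300 nM, respectively. Calculate fold induction as treated signal divided by the same line's vehicle signal. Use transcript levels if the parent lacks the reporter.

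4. Bisulfite-sequence the promoter after treatment with representatives of each series, including vehicle and decitabine controls. This step matters most. Set aside series that induce without lowering methylation, however bright they are.

5. Check those series by qPCR of several methylated genes and promoter ChIP. EZH2 inhibition should reduce H3K27me3, and HDAC inhibition should increase H3K27ac, both more strongly in the hypomorph.

6. If there are too many hits to sequence, consider filtering them through a UHRF1-hypomorphic reporter, which responds much less to histone-directed drugs.

Fund only series with confirmed demethylation, even if that leaves fewer than two. The evidence for this sensitivity covers one allele in one background, so trust your own calibration. The recruitment explanation is a hypothesis that adding back full-length DNMT1 would probe.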